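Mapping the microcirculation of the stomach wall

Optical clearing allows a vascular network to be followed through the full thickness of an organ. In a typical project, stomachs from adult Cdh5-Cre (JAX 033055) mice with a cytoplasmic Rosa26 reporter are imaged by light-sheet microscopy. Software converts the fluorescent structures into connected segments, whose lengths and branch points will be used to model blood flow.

A hurried reconstruction may route blood through nerve fibers. The stomach receives sensory axons from the nodose ganglia, where this driver marks nearly every neuron, as it does in lumbar dorsal root ganglia. Those axons probably fluoresce and can become false capillaries in the model. The labeling is thought to be a permanent trace of brief Cdh5 transcription before birth.

Build the network from an endothelial antibody stain, accepting only tubular structures. To assess the reporter, section nodose and dorsal root ganglia from several untreated adults, stain for NeuN and CD31, and determine what proportion of neurons fluoresce. Local vessels should be bright, while littermates without the reporter set the background. Assess the stomach's sympathetic ganglia separately. Stellate neurons escape recombination, which shows that a negative sympathetic ganglion cannot vouch for sensory ones.

Tie2-Cre (JAX 008863) offers a comparison with unlabeled dorsal root neurons, although it marks blood cells and its nodose ganglia need inspection. The neuronal pattern has been characterized only narrowly, and other reporters or independently made Cdh5 lines may behave differently.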